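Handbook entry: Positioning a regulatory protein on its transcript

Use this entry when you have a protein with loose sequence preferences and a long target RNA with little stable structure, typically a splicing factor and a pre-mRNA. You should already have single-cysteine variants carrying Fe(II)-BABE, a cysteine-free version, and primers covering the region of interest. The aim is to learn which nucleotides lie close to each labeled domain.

The key choice is to probe in dilute nuclear extract. In buffer alone, the conjugate can cut from many weak sites. Extract proteins probably occupy these, which can improve contrast despite some radical scavenging.

1. Heat the RNA briefly to 95°C and snap cool it to disrupt aggregates. Use 0.1 µM in 20 mM HEPES-KOH (pH 7.4), 100 mM KCl and 2.5 mM MgCl₂.
2. Include 9% (v/v) splicing-competent nuclear extract to supply competitors, plus 1 mM ATP and 20 mM creatine phosphate, whose necessity is untested. Never substitute reticulocyte lysate, because its catalase destroys peroxide.
3. Set up 33 µL reactions with 0.9 and 1.2 µM conjugate. This roughly tenfold excess is a starting point for a dissociation constant near 10 nM, since a dose that saturates naked RNA may fall short in extract.
4. Prepare mock-conjugated cysteine-free protein in identical extract to reveal bands unrelated to tethered iron.
5. Allow binding for 30–45 minutes at 30°C, then chill for 5–10 minutes.
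6. Generate radicals with 5 mM fresh ascorbic acid and 0.025% H₂O₂ for 10 minutes on ice.
7. Quench with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Recover the RNA and locate cuts by primer extension.
8. Correct loading using invariant background bands, then divide each band by its control. Ratios of at least 2 are strong. Ratios of 1.2–2 are weak and need repeating because they fluctuate.
9. Titrate conjugate with and without extract, keeping the highest reproducible ratios. This matters because the evidence is limited and the size of the benefit is unknown.
10. Confirm that the variants regulate splicing and that mutating the binding surface or RNA site removes the cuts, to establish specificity. Even strong contacts may be dispensable for regulation.

Prefer substrates with few sites, since binding in many registers can leave few strong cuts.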